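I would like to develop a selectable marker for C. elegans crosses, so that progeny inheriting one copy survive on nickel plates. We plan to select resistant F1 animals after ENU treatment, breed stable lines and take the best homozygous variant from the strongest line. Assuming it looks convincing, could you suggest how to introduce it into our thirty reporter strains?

First establish that one copy is enough. An F1 survivor can carry two recessive mutations that work together as heterozygotes, and its stable line can retain just one. Such loss has only one iodide-resistant worm isolate behind it, but allow for it with nickel, because the remaining allele would fail as your marker.

Sequence your oldest unbackcrossed stock and include heterozygous variants, so that any partner stays visible. Engineer the leading variant into wild type with CRISPR, then compare heterozygotes and homozygotes at the selection dose. Edit the thirty strains only with an allele whose clean heterozygotes survive.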